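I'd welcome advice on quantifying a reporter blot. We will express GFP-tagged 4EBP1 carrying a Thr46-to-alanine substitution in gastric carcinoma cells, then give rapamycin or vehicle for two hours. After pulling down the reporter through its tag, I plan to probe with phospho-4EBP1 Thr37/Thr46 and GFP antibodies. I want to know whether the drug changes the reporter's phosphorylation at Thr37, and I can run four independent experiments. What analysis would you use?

Most people would divide the phospho-band by the GFP band and compare drug with vehicle, and that is the right analysis here.

The Thr37/Thr46 antibody causes difficulty with wild-type 4EBP1 because it binds both singly and doubly phosphorylated forms, which high-dose rapamycin moves in opposite directions in gastric carcinoma cells. Your reporter has alanine at position 46. It cannot be phosphorylated there or at both positions, so its band reports phosphate at Thr37, exactly the quantity you want.

Lyse with phosphatase inhibitors, perform the pull-down, and run each treated sample beside its vehicle control. Quantify both antibodies at the fusion protein's position, within the linear range and with background subtracted. For each experiment, divide the treated phospho/GFP value by the vehicle value. A result below one means less Thr37 phosphorylation per reporter molecule, and a result above one means more.

Average the four log ratios, convert back, and report that fold change with its 95% confidence interval as rapamycin's effect on reporter Thr37 phosphorylation.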